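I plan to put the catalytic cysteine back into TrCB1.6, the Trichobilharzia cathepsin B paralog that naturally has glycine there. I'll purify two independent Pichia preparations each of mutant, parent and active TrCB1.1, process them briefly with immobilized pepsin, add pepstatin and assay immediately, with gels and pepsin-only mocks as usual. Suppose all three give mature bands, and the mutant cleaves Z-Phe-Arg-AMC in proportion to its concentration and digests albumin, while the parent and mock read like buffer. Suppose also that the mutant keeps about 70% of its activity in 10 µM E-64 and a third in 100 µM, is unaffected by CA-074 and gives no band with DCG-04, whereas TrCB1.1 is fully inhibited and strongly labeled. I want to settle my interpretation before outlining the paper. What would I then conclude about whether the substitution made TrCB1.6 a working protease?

Free AMC and digested albumin would show that a protease is in the tube without identifying it, and weak E-64 inhibition makes me ask whether it is mine. Leached pepsin is a poor candidate, since pepstatin is present and the mock is blank. A Pichia protease could cleave after arginine and resist E-64, but it should also accompany the parent through the same purification. It would have to appear in both mutant preparations and neither parent preparation, which is unlikely for proteins differing by one residue. Proportionality to concentration would fit a contaminant too, so the parent is the control that carries the argument. Its mature band also excludes failed processing as the reason it is silent.

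The inhibitor results look like three objections, but E-64, CA-074 and DCG-04 all depend on the cysteine attacking an epoxysuccinyl group held in the right position. A site that positions that group poorly would fail all three together. DCG-04 is built on E-64 and gives a band only after covalent attachment, so an enzyme that partly survives 100 µM E-64 could easily go unlabeled. CA-074 additionally needs suitable contacts with the occluding loop. TrCB1.1 shows that the reagents work, but cannot tell me how well they should fit its paralog.

Such a poor fit is plausible. With glycine in place of the nucleophile, TrCB1.6 has been under no pressure to preserve a typical catalytic cleft, and restoring one residue would not undo other changes. The increasing inhibition between 10 and 100 µM fits a weakly reactive site. If only a small fraction of the mature protein were active, that would further weaken labeling, although it would not alone explain the resistance. Either way, I could not titrate active sites with E-64, so my rates would be per amount of total protein.

I would conclude, with good confidence, that restoring the cysteine made TrCB1.6 a working protease that cleaves both a peptide and a protein substrate, with unusually low sensitivity to epoxysuccinyl inhibitors. I will outline the paper on that basis, presenting an altered cleft as the likely explanation for the inhibitor profile, which these experiments would not themselves establish.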